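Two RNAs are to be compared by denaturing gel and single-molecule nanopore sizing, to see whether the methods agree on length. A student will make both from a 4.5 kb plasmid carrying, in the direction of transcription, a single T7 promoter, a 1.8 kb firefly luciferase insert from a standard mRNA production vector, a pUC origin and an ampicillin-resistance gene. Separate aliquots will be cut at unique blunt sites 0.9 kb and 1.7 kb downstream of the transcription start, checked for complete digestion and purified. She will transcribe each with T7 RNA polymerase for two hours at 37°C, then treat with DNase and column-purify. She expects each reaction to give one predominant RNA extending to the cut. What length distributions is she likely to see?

The lengths depend on what the polymerase meets between the promoter and each cut. Both digests give a linear 4.5 kb molecule, but with a single promoter, only the 0.9 or 1.7 kb leading to the cut should be copied. Both cuts fall within the luciferase insert, so the origin and resistance gene end up upstream of the promoter, where any termination signals they contain are irrelevant. Uncut circles could give long, heterogeneous RNAs, but she is checking for complete digestion.

Could the polymerase stop within the insert? T7 can terminate at certain hairpins followed by U-rich runs and at some short sequence motifs. However, an insert from an mRNA production vector is there to be transcribed at full length, which argues against a strong internal terminator. If it includes an encoded poly(A) tract, slippage could broaden the product, but that tract would follow roughly 1.65 kb of coding sequence plus the untranslated regions, so even the longer template should include little or none of it.

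The template ends are the next possibility. Protruding 3′ ends encourage spurious initiation and copying of the opposite strand, which her blunt cuts minimise. T7 can still add a few untemplated nucleotides, but these amount to less than 1% of either length. Over two hours, some RNA may also fold back and prime its own extension, although I would expect a minor longer tail from this. Abortive transcripts are only around ten nucleotides or fewer and should mostly be lost on the column, along with the digested DNA.

She is therefore likely to see one predominant RNA near 0.9 kb and one near 1.7 kb in the respective reactions, each giving a main gel band and a nanopore peak broadened by measurement, with some minor background. She should go ahead as planned.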